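Anyone blotting membrane proteins would assume that 37 °C is gentle. Yet that much warmth in detergent can wipe out the signal from a very greasy protein, probably by making it aggregate. The controls look perfect, and you conclude that it was never expressed.

Now take crude yeast membranes out of the freezer. Their proton pump, Pma1, has lost activity in storage, but other enzymes still respond in your assay and disguise the extent of the loss. On both benches, everyday handling has selected for durability.

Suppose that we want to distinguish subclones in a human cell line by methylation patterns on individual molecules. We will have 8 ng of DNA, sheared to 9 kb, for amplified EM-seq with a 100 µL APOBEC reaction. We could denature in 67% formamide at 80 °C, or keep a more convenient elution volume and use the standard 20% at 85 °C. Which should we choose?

Again a temperature step stands between specimen and measurement, and the frailest components are likeliest to be lost. Our equivalent of the pump is the long, unbroken strand. Nick it once and PCR cannot recover it, so a rare subclone could go unseen in a respectable-looking library.

We can't dispense with melting as we could with freezing, so take the first option. It yields more library, with apparently greater complexity, probably because more long strands come through. Add 13.4 µL formamide to 6.6 µL of protected DNA, give it 10 minutes at 80 °C, and chill at once. Then go directly into deamination, because APOBEC tolerates that formamide without any cleanup.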